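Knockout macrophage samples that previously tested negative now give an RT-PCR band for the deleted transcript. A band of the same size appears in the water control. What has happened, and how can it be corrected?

You almost certainly have contamination, most likely PCR product from earlier runs that has reached a reagent or pipette. Wild-type cDNA or a plasmid carrying the gene could do the same. With a positive water control, this run is no reason to doubt the knockout.

Check the band size first. If it is fuzzy, below about 100 bp and smaller than the wild-type product, suspect primer dimer. Use a hot-start polymerase, reduce primers to 200 nM and raise the annealing temperature by 2 to 3 degrees.

If it matches the real product, discard the working water, primers and master mix, since replacing them is usually cheaper than finding the culprit. Clean the bench, racks and pipette exteriors with fresh 10% bleach, allow ten minutes, then wipe with water. Ethanol and autoclaving do not reliably destroy DNA. Set up with filter tips and dedicated pipettes, away from anywhere PCR products are opened.

Before using more sample, run three or four water controls and one wild-type positive, added last. If the blanks are clean, test the knockout cDNA alongside no-RT controls and a water blank taken through reverse transcription. A band in that blank implicates the RT reagents, so replace them and remake the cDNA. A no-RT band with clean blanks means DNA in the RNA, so treat with DNase or re-extract. If only the knockout cDNA stays positive, prepare fresh RNA, confirm the genotype and check that one primer lies within the deletion.

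Should the water remain positive, order new primer stocks and set up in another room. The fallback is a new pair with at least one primer outside the old amplicon, so carryover cannot amplify. Single-use aliquots help prevent a recurrence, as does a dUTP/UNG mix, although UNG will not remove your existing product.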